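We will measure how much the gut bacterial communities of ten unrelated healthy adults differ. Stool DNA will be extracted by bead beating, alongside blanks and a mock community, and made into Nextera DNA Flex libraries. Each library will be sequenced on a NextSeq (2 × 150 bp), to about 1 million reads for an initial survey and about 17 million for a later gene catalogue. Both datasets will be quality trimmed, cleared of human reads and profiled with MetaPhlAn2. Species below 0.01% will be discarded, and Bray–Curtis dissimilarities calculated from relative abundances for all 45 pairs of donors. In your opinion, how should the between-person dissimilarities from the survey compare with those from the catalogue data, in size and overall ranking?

The main consideration is whether a seventeenfold reduction in depth adds enough sampling noise, or loses enough species, to move the dissimilarities. MetaPhlAn2 counts only reads matching clade-specific markers, so the effective depth is well below the total. If roughly a few percent map, 1 million reads provide some tens of thousands of informative reads. A species at 10% then has thousands, one at 1% has hundreds, and one at the 0.01% cutoff has only a few. The survey will therefore miss or poorly quantify some rare species that the catalogue data retain.

For relative abundances, however, Bray–Curtis is half the sum of the absolute differences between two profiles, so a species can contribute only in proportion to its abundance. Losing thirty species averaging 0.03% removes just 0.9% of a community and shifts a dissimilarity by around 0.01 at most. Counting noise among the commoner species adds an error of similar or smaller size, partly cancelling across species.

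Unrelated adults typically differ at species level by roughly 0.5–0.9, because their dominant organisms and proportions differ. Errors would need to approach 0.05–0.1 to disturb the overall ranking substantially, several times the likely error here. Human read removal should not alter this, since healthy stool usually contains little host DNA. Both datasets also come from the same libraries and use the same marker database, so extraction, preparation and reference biases are shared.

The survey should give nearly the same dissimilarities as the catalogue data, generally within roughly 0.01–0.02, perhaps with a slight upward bias. The 45 pairs should fall close to the identity line, with a rank correlation probably above 0.95 and swaps mainly among nearly tied pairs. Deeper sequencing will detect more rare species, but the survey is sufficient for measuring how much these donors differ.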